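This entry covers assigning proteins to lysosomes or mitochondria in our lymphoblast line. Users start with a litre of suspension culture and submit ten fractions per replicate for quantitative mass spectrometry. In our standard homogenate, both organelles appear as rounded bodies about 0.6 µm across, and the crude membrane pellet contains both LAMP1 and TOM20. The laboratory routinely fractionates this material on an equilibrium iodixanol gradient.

1. Compare sizes first. Stepped pelleting can outperform a gradient for mitochondria and peroxisomes, probably because their diameters differ. Our two organelles match in size, so keep the routine gradient.
2. Homogenise gently in isotonic sucrose without detergent to preserve the organelles, and remove unbroken cells at 200 × g.
3. Run the gradient to equilibrium, so that position reflects density.
4. Blot the fractions for LAMP1 and TOM20, because separation in iodixanol varies among laboratories.
5. Submit the fractions if the distributions differ reproducibly, since profiling does not require pure bands.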